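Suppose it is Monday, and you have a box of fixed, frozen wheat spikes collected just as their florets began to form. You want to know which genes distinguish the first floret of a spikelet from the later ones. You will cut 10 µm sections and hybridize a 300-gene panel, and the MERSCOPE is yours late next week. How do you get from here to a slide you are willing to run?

Many of you would clear until the tissue disappears. With wheat, you might never run anything. The walls probably outlast the treatment, and a section you can plainly see can give perfectly good data. So ask how much it glows, because that glow hides your spots.

Take three looks, always at 10× in the DAPI channel with the same illumination. The first is your starting point. The second follows 3–8 hours of photobleaching in 70% ethanol, longer for brighter tissue. Now hybridize and embed. Give proteinase K one day in clearing buffer at 47 °C, and stop. Park the slide in clearing buffer without enzyme, at 37 °C, for one to four days.

Your third look comes on run day, before staining. Is it still bright? Bleach three more hours. Then stain with DAPI and PolyT and check that they took. If the glow has faded and nuclei stand out, load it.

Nobody has established a cutoff or shown these times are best, so keep your pictures and learn which ones preceded good decoding.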